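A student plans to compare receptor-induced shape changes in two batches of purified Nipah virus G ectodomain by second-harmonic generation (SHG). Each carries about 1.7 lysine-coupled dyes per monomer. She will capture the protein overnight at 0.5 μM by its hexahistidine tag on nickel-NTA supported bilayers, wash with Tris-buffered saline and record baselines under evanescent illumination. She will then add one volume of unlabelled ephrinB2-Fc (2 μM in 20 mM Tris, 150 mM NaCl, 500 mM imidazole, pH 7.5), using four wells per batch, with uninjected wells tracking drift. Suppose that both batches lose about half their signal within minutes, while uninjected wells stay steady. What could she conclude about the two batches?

The detail that matters is the 500 mM imidazole in the ephrinB2-Fc stock. Adding one volume gives 250 mM in the well, a concentration routinely used to elute hexahistidine-tagged proteins from nickel-NTA. Attachment through several tags on an oligomer can slow release, but it is unlikely to withstand that much competitor, and substantial loss within minutes is expected.

SHG comes from oriented dyes at the interface, so protein that leaves the bilayer stops contributing. Because intensity scales roughly with the square of surface density, losing only about 30% of the protein would halve the dye signal. Stripping could therefore explain the entire drop. The uninjected wells cannot reveal this because they never receive imidazole, and both batches would respond similarly because they share the same tag.

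She can conclude neither that the batches change shape on binding nor that they respond to receptor equally. A real conformational signal may be present, but it cannot be separated from protein loss in these data.

She should exchange the ephrinB2-Fc into the same imidazole-free Tris-buffered saline used for the baseline and repeat, with matched buffer injections and an Fc-only control. Injecting the original imidazole buffer alone would show how much of the drop it causes, and measuring surface dye fluorescence after washing would check retention. Only a receptor-specific change with the protein still attached can be used to compare the batches.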